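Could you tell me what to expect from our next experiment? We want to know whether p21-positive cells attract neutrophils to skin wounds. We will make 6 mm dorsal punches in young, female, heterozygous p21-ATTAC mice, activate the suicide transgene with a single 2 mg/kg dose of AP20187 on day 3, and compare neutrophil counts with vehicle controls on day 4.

The comparison relies on a whole population being absent when it would otherwise act. Genetic tools often reach only some cells, and whatever the others do goes unrecognised. Human neurons grafted into mouse brain, for instance, can switch off their fluorescent label, so recording only glowing cells may understate the graft's connections.

Your target cells get three undisturbed days to signal, and many may then survive the injection. You could see similar counts and wrongly dismiss a role in recruitment.

One dose can slow closure in homozygotes while leaving heterozygotes unaffected, probably for lack of enough suicide protein. Labs report mixed results, so test this in your colony. Breed homozygotes for both arms and inject shortly before wounding, because stored mRNA yields p21 from about 90 minutes and the cells matter most for closure early. Stain for p21 protein at 24 hours, scoring dermis apart from epidermis, which may be spared. Follow neutrophils and wound area over days 1–3, and draw conclusions only about populations that you actually depleted.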